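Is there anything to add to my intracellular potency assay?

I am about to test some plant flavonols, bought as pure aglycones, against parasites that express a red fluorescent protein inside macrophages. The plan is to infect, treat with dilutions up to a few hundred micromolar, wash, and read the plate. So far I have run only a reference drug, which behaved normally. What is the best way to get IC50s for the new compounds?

Set up chamber slides beside your plates, and take the IC50s from stained parasites. Although flavonols glow mostly green, macrophages exposed to tens of micromolar can also register in the red channel. Rinsing and subtracting blanks may leave this signal behind, making an active compound look weak or inert. A well-behaved reference drug cannot rule that out.

After treatment, fix the slides and stain with Diff-Quik. Examine 200–500 macrophages per culture with an oil objective, and work out:

Index = percent infected × mean parasites per infected cell.

Inhibition = 100 × (1 − treated index/vehicle index).

Fit inhibition against concentration by nonlinear regression.

The evidence on where interference begins is limited, so find your own cutoff by treating and washing uninfected macrophages at every dose. Reject any dose where their background exceeds vehicle variation, or where infected wells gain signal as the dose increases. Fit the remaining background-corrected fluorescence only if it spans 50% inhibition. Also measure host toxicity over the same period, since damaged macrophages can make a compound appear antiparasitic.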